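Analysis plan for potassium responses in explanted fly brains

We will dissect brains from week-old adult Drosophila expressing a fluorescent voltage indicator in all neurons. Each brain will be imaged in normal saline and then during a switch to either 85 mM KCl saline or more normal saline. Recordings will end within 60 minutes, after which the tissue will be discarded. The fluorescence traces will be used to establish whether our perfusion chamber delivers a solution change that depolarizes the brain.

The recording schedule will stay as planned. An hour of KCl is short when the outcome is activity-induced mRNA in dissected adult brains. In that setting, hr38 and sr have only roughly doubled, stress genes predominate, and a 90-minute harvest gives a fuller response. Our outcome is membrane voltage, read while the solution is applied, so the time that transcripts need to accumulate has no bearing on it.

We will correct each recording for motion, draw the same anatomical region of interest in every brain, and subtract background. Baseline fluorescence, F0, will be the mean over the minute before the switch. After correcting for bleaching, we will express each trace as (F − F0)/F0, with the sign set so that depolarization is positive.

Each brain will contribute one value, its mean response over a fixed window after the bath has exchanged. We will report the difference between the KCl and saline groups with a 95% confidence interval. A clear depolarizing shift relative to saline will be taken as confirmation that the chamber works.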